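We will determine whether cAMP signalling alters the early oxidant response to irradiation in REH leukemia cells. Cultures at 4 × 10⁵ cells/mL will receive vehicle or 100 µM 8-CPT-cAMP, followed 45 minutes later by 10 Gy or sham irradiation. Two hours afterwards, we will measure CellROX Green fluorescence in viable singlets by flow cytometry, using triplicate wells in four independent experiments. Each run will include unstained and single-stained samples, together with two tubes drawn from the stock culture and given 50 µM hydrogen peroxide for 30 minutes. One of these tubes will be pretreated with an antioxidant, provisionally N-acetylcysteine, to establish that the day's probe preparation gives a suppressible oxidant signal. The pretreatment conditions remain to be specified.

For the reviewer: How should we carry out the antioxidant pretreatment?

The antioxidant tube has a narrow job, which is to show that the day's CellROX Green gives a peroxide signal that can be suppressed. It comes from the stock culture, so N-acetylcysteine cannot disturb cAMP signalling or the radiation response in the experimental wells. Nor does it matter whether suppression comes from supporting glutathione inside the cells or from consuming peroxide in the medium. That distinction would matter for a claim about mechanism, but either route serves this check, so there is no reason to wash the compound out and put one tube of REH cells through extra spins.

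N-acetylcysteine reacts rather slowly with peroxide and takes time to supply cysteine to cells, so a brief, low dose could fail even with a good probe. An hour at 5 mM allows some uptake and provides a hundredfold excess over your 50 µM challenge. That exposure is unlikely to harm the cells, and the viability gate will exclude those that die.

The more plausible trouble lies in the stock solution. N-acetylcysteine is acidic, and at millimolar concentrations it can lower the pH of the medium, which risks changing fluorescence through cell stress. Its thiol also oxidises during storage in solution, so an ageing stock could make a sound probe preparation appear to have failed.

I recommend pretreating one tube with 5 mM N-acetylcysteine for 60 minutes in the usual culture medium, at 4 × 10⁵ cells/mL in the 37 °C CO₂ incubator, with the other tube receiving vehicle alongside it. Leave the compound present during the 30 minutes with peroxide, and stain both tubes as you do the experimental samples. The two precautions are to make the stock fresh that day and to bring it to about pH 7.4 with sodium hydroxide before use. I am fairly confident that this will clearly reduce the peroxide signal, although it may not return it fully to baseline.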